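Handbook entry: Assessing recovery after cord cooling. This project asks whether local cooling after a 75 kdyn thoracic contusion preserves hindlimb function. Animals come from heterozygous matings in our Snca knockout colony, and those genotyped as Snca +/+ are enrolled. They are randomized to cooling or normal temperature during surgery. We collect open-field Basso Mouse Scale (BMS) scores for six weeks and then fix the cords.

1. Check the enrolled genotype. In injured Snca knockouts, weak dopamine drive may hide surviving circuits, which warrants scoring before and after a D1/D5 agonist. These mice are all wild type, so ordinary scoring is appropriate.
2. Score drug-free before surgery, on days 1 and 3, and weekly from day 7, using blinded raters to limit bias.
3. Compare the curves with a repeated-measures model, because each mouse contributes several scores. Read higher scores as better recovery.
4. Count spared axons and neurons, because tissue protection needs its own evidence.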